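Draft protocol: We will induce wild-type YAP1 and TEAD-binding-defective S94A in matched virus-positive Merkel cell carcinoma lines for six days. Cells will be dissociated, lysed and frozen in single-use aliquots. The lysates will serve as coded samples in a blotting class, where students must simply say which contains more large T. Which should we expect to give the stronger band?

Comments: This pairs an active protein with a crippled version that can still meet other partners and have effects of its own. That misleads when the crippled version is taken to represent untreated cells. Indeed, S94A can raise large T while wild type lowers it, so a measurement of repression would need a neutral induced control.

Your students, though, are only ranking two tubes. Any rise with S94A widens the gap and preserves the order. Expect the stronger band from the mutant, and proceed with the two lines.

1. Harvest both on day 6, dissociating enzymatically because wild-type cultures clump.
2. Load equal amounts of protein and blot for large T.
3. Have students name the stronger lane, which should be S94A.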